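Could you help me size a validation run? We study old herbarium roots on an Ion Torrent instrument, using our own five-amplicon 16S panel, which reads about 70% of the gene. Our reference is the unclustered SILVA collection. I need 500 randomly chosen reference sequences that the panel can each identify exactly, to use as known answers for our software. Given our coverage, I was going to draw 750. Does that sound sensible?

I expect 750 to leave you well short. It assumes that two thirds of entries will be identifiable, but the share of the gene you read is a poor guide to that. Unclustered collections contain many almost identical sequences, and any pair differing only between or beyond your amplicons will look the same on any instrument. As a yardstick, six error-free regions covering 80% of the gene make only around 40% of unclustered Greengenes entries unique, about twice what V4 gives. Your groups of look-alikes should be much smaller than with one region, yet most entries will probably still have company.

I have no established rate for your panel with SILVA, so count it before drawing.

1. Freeze the database release and collapse exact duplicates. A workable rule is to expand entries with three or fewer ambiguous bases and drop the others.
2. Run your five primer pairs against the complete collection in silico, permitting about two mismatches in each primer.
3. Strip the primers and cut each product to the length your reads retain after quality trimming.
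4. Give each entry a five-part signature, writing "no product" where amplification fails, and group identical signatures.
5. Divide the number of amplified entries with an unshared signature by the total number of entries. This is p. Repeating the count with one to five amplicons shows what each buys you.
6. For a 99% chance of success, use the smallest N that satisfies Np − 2.33√(Np(1−p)) ≥ 500.
7. Check each drawn entry against the complete collection, and confirm that roughly Np survive.

For scale, p = 0.39 would mean about 1,390 draws, and p = 0.30 about 1,830. I would budget on the lower rate for now because you read less of the gene, but it is only a placeholder, and the formula does not protect against a wrong p. Add homopolymer errors to the simulation afterwards, so you can tell losses caused by the instrument from limits set by the panel.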